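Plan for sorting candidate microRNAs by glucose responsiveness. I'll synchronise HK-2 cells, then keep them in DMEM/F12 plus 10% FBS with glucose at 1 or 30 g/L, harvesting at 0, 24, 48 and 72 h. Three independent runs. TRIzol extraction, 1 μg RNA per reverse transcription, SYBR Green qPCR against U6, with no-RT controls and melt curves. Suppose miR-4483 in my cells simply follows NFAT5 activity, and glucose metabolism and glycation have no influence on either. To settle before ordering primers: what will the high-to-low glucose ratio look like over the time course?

A cell moved into 30 g/L glucose meets about 167 mM sugar, against 5.6 mM in the control. That adds roughly 160 mOsm/kg, taking the medium from about 300 to 460. Within minutes the cell shrinks, then imports salt to recover its volume. The raised ionic strength activates NFAT5 over the following hours, with no glucose metabolism or glycation required.

Glucose entry could soften this stress, but uptake is far slower than water loss and would have to nearly erase the gradient to prevent a response. Consumption removes only a small fraction of the excess. Accumulating organic osmolytes may temper NFAT5 activity later, but the cell remains in concentrated medium until harvest, and a brief wash will not reset its microRNA pool.

The ratio should therefore start near 1, rise above 1 by 24 h and probably stay elevated at 48 and 72 h, plateauing or easing with adaptation. Its size depends on miR-4483 turnover and needs measuring. The screen would label this microRNA glucose responsive when it is responding to tonicity. Add a 1 g/L glucose arm with about 161 mM mannitol, which should give a similar or larger rise. If 30 mM was intended, use 5.4 g/L with about 24 mM mannitol in the osmotic control.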